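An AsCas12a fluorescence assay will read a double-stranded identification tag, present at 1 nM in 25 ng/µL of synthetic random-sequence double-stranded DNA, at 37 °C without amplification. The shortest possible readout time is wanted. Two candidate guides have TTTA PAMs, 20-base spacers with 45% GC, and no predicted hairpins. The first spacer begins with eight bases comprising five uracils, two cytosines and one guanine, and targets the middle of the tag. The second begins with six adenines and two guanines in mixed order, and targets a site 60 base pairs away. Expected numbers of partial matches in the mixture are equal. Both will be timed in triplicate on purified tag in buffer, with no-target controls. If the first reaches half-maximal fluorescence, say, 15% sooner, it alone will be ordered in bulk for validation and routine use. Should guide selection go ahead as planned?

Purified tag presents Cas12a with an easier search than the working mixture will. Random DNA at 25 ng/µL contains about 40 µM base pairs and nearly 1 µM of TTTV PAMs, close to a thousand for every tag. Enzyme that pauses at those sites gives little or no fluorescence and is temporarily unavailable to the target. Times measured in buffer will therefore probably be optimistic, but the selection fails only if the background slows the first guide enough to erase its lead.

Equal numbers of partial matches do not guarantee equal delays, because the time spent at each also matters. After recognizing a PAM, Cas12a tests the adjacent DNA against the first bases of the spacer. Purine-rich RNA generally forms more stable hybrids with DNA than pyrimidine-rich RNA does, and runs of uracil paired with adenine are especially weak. Those energies describe a finished hybrid, however, and do not say how quickly a guide gets from a crowd of decoys onto its target. They show that these two seeds could behave very differently, without showing which will suffer. For that, the best guidance is empirical. With this enzyme, uracil-rich seeds tend to be the most delayed by unrelated DNA, sometimes severalfold, whereas adenine-rich seeds with little GC lose much less speed. Wobble pairing of uracil with decoys may contribute, but no explanation is established, and individual guides break the trend.

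A lead of 15% is small beside such differences, so the first guide could easily win in buffer and lose in use. Validating it alone would never expose the mistake, because the second would not be there for comparison.

Selection should therefore wait for a comparison in the working mixture. Both guides should be run in triplicate with 1 nM tag and 25 ng/µL random DNA, alongside no-target controls containing that DNA. The second guide will probably come out ahead, but the shorter measured half-time in that mixture should decide the purchase.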